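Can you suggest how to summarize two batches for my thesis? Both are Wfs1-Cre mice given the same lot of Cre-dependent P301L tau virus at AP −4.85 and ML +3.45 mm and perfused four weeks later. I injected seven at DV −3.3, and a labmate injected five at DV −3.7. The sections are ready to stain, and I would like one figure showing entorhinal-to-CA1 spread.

Give the two depths separate panels, because that 0.4 mm can change where tau goes despite the shared driver. Expect CA1-selective spread from −3.3, and dentate spread with fainter CA1 labeling from −3.7. Before viewing the hippocampus, assign each mouse by its actual injection center and ventral extent. Then plot its tau-positive cell density in CA1 minus that in the dentate. Dorsal values should be positive, while ventral values may be negative. Support for this shift is still modest, so check it with a Cre-dependent reporter at both depths.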